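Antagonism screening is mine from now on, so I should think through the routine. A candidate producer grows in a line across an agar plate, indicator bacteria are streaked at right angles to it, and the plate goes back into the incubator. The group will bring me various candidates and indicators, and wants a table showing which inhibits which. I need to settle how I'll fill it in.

The natural first move is to measure the clear space next to each producer and enter a negative when there isn't any. That can lose real activity. On ISP7, a reference strain of Klebsiella pneumoniae grows close to certain cave Streptomyces but is partly or wholly suppressed farther along the streak. For other pairings and media I have no grounds to expect that or exclude it, and looking at the rest of a streak takes seconds.

Each batch will need an inactive isolate on the same agar, incubated identically, and I'll adjust indicators to 0.5 McFarland so that densities are comparable. The essential step is to compare test and control over their full length. My table needs columns for where inhibition begins, where it ends, and whether it is complete or partial. A lone zone starting at the producer can still be entered as a simple width.

Doubtful patches get replicate streaks swabbed in both directions, and count if they recur at the same distance with even controls. I'll enter a positive for inhibition at any position, even when the indicator touches the producer.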